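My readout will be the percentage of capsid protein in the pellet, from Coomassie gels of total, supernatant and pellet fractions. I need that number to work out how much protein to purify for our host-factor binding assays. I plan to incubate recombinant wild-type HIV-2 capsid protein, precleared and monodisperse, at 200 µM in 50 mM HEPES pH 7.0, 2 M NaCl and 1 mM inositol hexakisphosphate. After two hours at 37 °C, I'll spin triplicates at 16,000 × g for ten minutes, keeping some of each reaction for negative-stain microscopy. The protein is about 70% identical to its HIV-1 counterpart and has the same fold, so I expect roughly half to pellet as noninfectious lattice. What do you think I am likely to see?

Let's see, 200 µM is about 5 mg/mL, which is plenty for salt-driven assembly of HIV-1 capsid, and preclearing means you aren't starting with aggregates. Would the spin collect the product? The salt raises the density to about 1.08 g/mL, but protein is around 1.35, so large tubes should still pellet. HEPES will only drift a little on warming.

What else is the salt doing, though? Inositol hexakisphosphate promotes assembly by binding rings of positive charge in the central pores of hexamers and pentamers. That attraction is largely electrostatic, and 2 M NaCl screens it over about 0.2 nm while supplying a 2,000-fold excess of chloride. So your two assembly promoters probably won't add together, and you'll be relying mostly on salt.

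HIV-1 capsid can assemble that way, but does 70% identity carry that over? It leaves roughly seventy differing residues, and a shared fold doesn't preserve the strength of weak contacts between subunits. Since nucleation has a steep concentration threshold, slightly weaker contacts can take you from half assembled to almost none, and you've undermined the cofactor that might compensate. Two warm hours in that much salt could also produce fresh aggregates, which would look just like lattice on a gel, although your microscopy should tell them apart.

So I expect most of the protein in the supernatant, with a faint pellet and few or no ordered assemblies, though I can't give you a reliable percentage. Don't size the purification around 50%. Run this as a small pilot, adding a reaction at about 150 mM NaCl with the same inositol hexakisphosphate. That may not assemble either, so scale up only from a measured yield whose grids show lattice.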